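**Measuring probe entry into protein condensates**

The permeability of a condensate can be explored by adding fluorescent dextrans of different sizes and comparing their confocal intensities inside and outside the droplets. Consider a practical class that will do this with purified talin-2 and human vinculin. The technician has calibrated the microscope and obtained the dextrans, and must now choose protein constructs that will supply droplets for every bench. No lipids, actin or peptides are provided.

Prepare full-length vinculin with five substitutions: N773A and E775A in the head, and K944Q, R945Q and K1061Q in the tail. Talin-2 is autoinhibited, and nothing else in this exercise opens it, so vinculin must lose both of its own head–tail contacts to draw talin into a network.

Two simpler reagents are unsuitable. The N773A/E775A mutant, although commonly described as activated, retains one contact and yields essentially no droplets. The talin-binding D1 fragment also fails, probably because it cannot link talin dimers.

Premix the fivefold mutant with dimerisation-competent talin-2. Dilute into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Count the salt contributed by the stocks. Before the class, try equimolar concentrations from 1 to 6 µM and measure total droplet volume after an hour at room temperature. Confirm that droplets persist with the dextrans present, since the recipe may behave differently with additives. Because droplets mature, every bench should image at the same sample age.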